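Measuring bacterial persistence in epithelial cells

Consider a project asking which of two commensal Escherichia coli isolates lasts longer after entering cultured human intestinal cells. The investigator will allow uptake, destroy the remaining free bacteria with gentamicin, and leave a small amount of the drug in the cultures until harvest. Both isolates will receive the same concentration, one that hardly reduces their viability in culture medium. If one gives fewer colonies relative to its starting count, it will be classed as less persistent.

That classification might mistake drug sensitivity for poor persistence. The error is known from two related Burkholderia species in mouse bone marrow-derived macrophages. They multiply similarly in drug-free cultures, yet seven hours with 20 µg/ml kanamycin reduces the yield of both and puts the more sensitive species behind. The same dose does little or nothing to viability in medium. Neither uniform treatment nor a cell-free test therefore guarantees a fair comparison.

It is not established that gentamicin does this to E. coli in epithelial cells, so the investigator should check directly. Choose a kill dose that eliminates both isolates in culture medium within one to two hours. After that step, wash thoroughly and take baseline lysates. Divide each isolate's remaining wells between the usual low dose and antibiotic-free medium. At harvest, plate lysates and supernatants, the latter to reveal extracellular regrowth. Calculate survival in each condition as the final count divided by the baseline.

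If gentamicin alters neither survival nor the gap between isolates, it is reasonable to retain it. Otherwise, omit it after the kill step.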